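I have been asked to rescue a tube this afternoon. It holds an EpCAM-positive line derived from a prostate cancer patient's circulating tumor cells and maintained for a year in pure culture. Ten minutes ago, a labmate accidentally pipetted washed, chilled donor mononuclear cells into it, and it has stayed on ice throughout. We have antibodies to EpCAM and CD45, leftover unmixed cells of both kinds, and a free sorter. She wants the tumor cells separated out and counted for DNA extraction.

My first question is whether any of these tumor cells could be CD45-positive. In fresh patient blood, some are, and one route is uptake of leukocyte vesicles over hours. For that material I would mark white cells with a lineage cocktail, use CD45 only to subdivide, and inspect the lineage-positive, EpCAM-positive events before deciding about them.

But this line has spent a year without leukocytes. Borrowed CD45 fades over days in culture, so anything picked up in the patient is long gone. A few minutes on ice with washed cells gives no meaningful chance to replace it. The usual EpCAM-positive, CD45-negative sort is right, and I will do it as follows.

1. I will keep the tube cold, stain it now for EpCAM and CD45, wash, add a viability dye and filter the suspension.
2. I will set compensation with single-stained controls, then run the fully stained, unmixed leftovers to place the boundaries between the two populations.
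3. I will draw a scatter gate wide enough for the whole tumor population, then select singlets and live cells.
4. Within those, I will select EpCAM-positive, CD45-negative events. Any double-positive events here are most likely a tumor cell and a leukocyte passing together, and I will leave them out because they would bring donor DNA along.
5. I will sort in purity mode into a chilled tube of buffer.
6. I will rerun a small portion to check purity, and sort again if donor cells remain.
7. I will count an aliquot, multiply its concentration by the collected volume, and pellet the cells for extraction.

She will get the pellet, the cell number and the purity reading. The two antibodies we already have are enough for this job.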